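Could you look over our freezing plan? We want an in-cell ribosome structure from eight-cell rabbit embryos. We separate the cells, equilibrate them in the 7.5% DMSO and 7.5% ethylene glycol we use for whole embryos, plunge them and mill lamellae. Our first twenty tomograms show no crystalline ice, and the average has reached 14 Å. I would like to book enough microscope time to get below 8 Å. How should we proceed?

A booking based on these tomograms could overestimate the particles you need. Your mixture was meant for whole embryos, and single cells cool faster. Surplus cryoprotectant reduces protein contrast and impairs alignment while leaving the ice looking perfect.

Find the minimum dose first. Isolated 6/8-cell mouse blastomeres, about 35 µm wide, vitrify reliably in 2.33% of each agent, roughly a third of your dose, but incompletely in 1.75%. Rabbit cells are larger and may need more, so try 1.75%, 2.33%, 3.5% and 5% of each.

Give the cells 3 minutes at 1.75% before stepping up, space them well apart, and aim to plunge within ten minutes of starting dissociation. Mill several cells per condition and keep the lowest dose that consistently gives vitreous lamellae.

The gain from dose alone is unknown, so compare contrast with your existing data at matched thickness and defocus. Then plot 1/d² against ln N for resolution d and particle count N, extrapolate to 8 Å, and book from that estimate.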